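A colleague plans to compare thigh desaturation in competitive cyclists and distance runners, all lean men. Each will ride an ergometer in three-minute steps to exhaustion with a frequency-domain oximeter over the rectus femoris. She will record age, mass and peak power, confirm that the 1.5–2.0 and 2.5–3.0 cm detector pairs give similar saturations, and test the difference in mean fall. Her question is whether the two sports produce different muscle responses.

Her list of measurements omits the thickness of fat under the probe. In lean athletes doing this exercise, thicker fat goes with smaller measured falls in rectus femoris saturation, even where the layer is typically only about 5 mm. If the squads differ in thigh fat, that could pass for an effect of their sport. Confirming that the detector pairs agree offers no protection, because both sample the layer and can be biased together.

She should take a caliper reading at the probe position on every man. She should then subtract his saturation at exhaustion from that during the light opening step and plot the result against thickness, marking the sports separately and comparing men of similar fitness where she can. Fitness and final workload deserve attention because they may contribute real differences to the trend.

If the falls get smaller with thickness, the first thing to try is a model containing both sport and thickness, to see whether the gap between sports persists. I would approve the plan once the caliper readings are added.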